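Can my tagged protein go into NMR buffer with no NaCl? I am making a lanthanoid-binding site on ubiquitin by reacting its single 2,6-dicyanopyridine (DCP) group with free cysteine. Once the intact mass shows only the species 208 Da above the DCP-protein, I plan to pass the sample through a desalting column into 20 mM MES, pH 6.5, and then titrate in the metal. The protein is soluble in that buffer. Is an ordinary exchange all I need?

Yes, an ordinary exchange will do.

The time to worry about salt is while nitriles are still waiting to react. With DCP on GB1, for example, 10 mM cysteine leaves both untouched overnight in salt-free buffer, and including 300 mM NaCl gets only one of them to condense. This is why the assembly is run with 0.5 M cysteine and 300 mM NaCl, which finishes both in half an hour. Someone who desalts on the strength of incubation time alone can end up titrating metal into an incomplete tag.

You are making the exchange conditional on the mass, and that settles the matter. Each condensed cysteine contributes 104 Da, so a sample consisting entirely of the +208 Da species has no nitrile left. The salt's role is to help the condensation, which will be over by the time you load the column. You also want the free cysteine gone before the titration.

When you see the clean double adduct, desalt straight into your MES buffer and add the metal.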